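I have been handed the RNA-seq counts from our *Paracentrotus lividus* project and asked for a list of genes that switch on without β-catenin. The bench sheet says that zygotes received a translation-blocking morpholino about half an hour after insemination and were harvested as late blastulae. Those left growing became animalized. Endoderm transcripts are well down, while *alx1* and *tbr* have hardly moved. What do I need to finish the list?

That half hour bothers me. In this species, roughly 20 minutes of translation after fertilization supplies enough β-catenin to activate skeletogenic genes, and morpholinos leave existing protein alone. Dependent genes could therefore land on my list, even though the embryos became animalized. The timing rests on limited photorelease and qPCR evidence, but injection and sequencing should behave similarly.

I will request libraries from siblings injected as unfertilized eggs, injected as zygotes, and given control morpholino. Anything lost only after egg injection counts as dependent. Until then, I will label unchanged genes inconclusive.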